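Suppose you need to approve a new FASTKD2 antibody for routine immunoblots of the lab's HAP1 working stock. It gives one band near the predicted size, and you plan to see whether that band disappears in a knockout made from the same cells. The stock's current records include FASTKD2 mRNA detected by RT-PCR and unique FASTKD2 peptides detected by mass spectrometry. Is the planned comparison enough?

Go ahead with the ordinary parent-versus-knockout blot.

1. Check that the records match your vial. HAP1 expresses FASTKD2 in some laboratories and not others, and deleting a silent gene cannot validate an antibody. This stock makes both transcript and protein, so that problem does not arise.

2. Confirm the edit, then run both lysates with a loading control so that underloading cannot mimic loss.

3. If the band disappears, approve the antibody for this stock, since a silent relative would not undermine that comparison.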